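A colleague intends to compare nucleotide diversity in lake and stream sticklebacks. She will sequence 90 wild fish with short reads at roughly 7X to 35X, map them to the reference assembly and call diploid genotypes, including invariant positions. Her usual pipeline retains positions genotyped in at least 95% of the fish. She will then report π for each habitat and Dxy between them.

The 95% rule needs testing before these estimates are reported. In haploid flies called individually, demanding calls in all or nearly all genomes preferentially removes variable sites. The strictest version loses most variation while making distance depend less on depth, so it looks deceptively successful. Whether the loss extends to heterozygous fish at her threshold is not established.

She should quality-mask each fish separately and calculate pairwise distances over all positions called in both fish, invariant ones included. For diploids, the difference at a position is the fraction of between-fish allele comparisons that mismatch. She should then plot within-population distance and distance to the reference against depth, with the rule on and off. Keeping the populations separate helps avoid mistaking ancestry for depth.

Lower per-site diversity or a shift toward the reference means the rule should go, even if it flattens the plot. If unfiltered distance increases with depth, she should retain fish above her own leveling-off point, replot, and compare any remaining depth effect with the habitat difference. If neither sign appears, she should keep her pipeline.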